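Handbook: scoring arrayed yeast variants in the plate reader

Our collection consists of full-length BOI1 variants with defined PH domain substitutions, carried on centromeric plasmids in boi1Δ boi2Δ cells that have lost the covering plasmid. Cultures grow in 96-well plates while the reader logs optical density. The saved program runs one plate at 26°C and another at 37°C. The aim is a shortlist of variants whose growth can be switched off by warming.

A shortlist from those two runs could label useful variants as normal. Some boi1 mutants grow at 37°C despite failing at 35°C, possibly because heat raises PI(4,5)P2 and assists the damaged domain.

1. Add a run at 35°C, and one at 33°C if time allows. A hotter run is no substitute, because the defect need not deepen with heat.
2. Measure the liquid temperature in central and edge wells of a dummy plate, since two degrees can reverse a call.
3. Start all runs from 26°C precultures at equal density, including the parent, so that general heat stress is accounted for.
4. Divide each variant's growth rate by the parent's at the same temperature. Shortlist those that are healthy at 26°C and fail in any warmer run, even if they recover above it.
5. Confirm with dilution spots across the range. The recovery is known from plates in one background, so liquid behavior needs checking.
6. Keep hits on centromeric plasmids, since integration has failed to recover such alleles. Profile any new construct again.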